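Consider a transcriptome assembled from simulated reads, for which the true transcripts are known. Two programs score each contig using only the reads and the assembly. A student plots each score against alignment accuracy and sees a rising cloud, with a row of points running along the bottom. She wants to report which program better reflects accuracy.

The bottom row includes highly accurate contigs.

1. How could they score so badly? Longer contigs containing them can take all their reads. Read counts and containment checks would confirm this.

2. Why is one correlation per program insufficient? Accuracy ignores redundancy, so this row can depress one program's correlation enough to reverse the ranking.

3. What should she report? She should give both Spearman correlations on all matched contigs, and again after excluding those bottom-scored by either program. She can name an overall winner only when the two analyses agree.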